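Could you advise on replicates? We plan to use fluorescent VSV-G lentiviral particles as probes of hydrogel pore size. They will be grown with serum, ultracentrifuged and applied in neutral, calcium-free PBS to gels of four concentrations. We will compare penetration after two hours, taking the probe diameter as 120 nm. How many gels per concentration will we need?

Before choosing a number, consider that your ruler is a unit assumed to travel alone. If units travel in company, the working size exceeds the nominal one, and replication preserves the error. At hyperexcitable fly synapses, the event used as a one-vesicle yardstick probably contains several vesicles, which skews the calculations built on it. Your yardstick could also be a group, excluded by pores that would admit one virion, so the gels would seem too tight.

With scarce serum, these vectors do self-aggregate in neutral, calcium-free buffer, often near 400-500 nm by dynamic light scattering. Measure your stock that way first. Then raise the serum-to-virus ratio, trying up to 10% serum at several vector dilutions, below pH 7.4 and with virus-free blanks. Choose a condition in which the large peak fades and the signal survives a 0.2 µm filter, and check that it holds for two hours. Run your pilot gels in that solution, and set the replicate number from their variability.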